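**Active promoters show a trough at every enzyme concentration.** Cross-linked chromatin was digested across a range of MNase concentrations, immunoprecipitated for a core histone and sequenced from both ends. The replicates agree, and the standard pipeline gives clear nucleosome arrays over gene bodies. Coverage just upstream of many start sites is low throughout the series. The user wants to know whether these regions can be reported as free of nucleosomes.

Reporting them as free could mislabel promoters that hold fragile nucleosomes. Even light digestion cuts these particles below the standard size window. Widening the window fails because the far more numerous intact nucleosomes dominate.

**Fix:** Return to the alignments and turn off short-insert filters. Split each digest into fragments under 140 bp and fragments of 140–200 bp. After splitting, express each class as counts per million of its own total. Inspect the lightest digest's short track first and call candidates there. Require five or more fragments, plus either no overlapping ordinary nucleosome or at least fourfold enrichment over that digest's longer class.

**Confirm:** A fragile particle gives a short-fragment peak within the trough that weakens as MNase increases. In heavy digests, short fragments should simply trace the ordinary array.

**If nothing appears:** Check that library cleanup retained short inserts and that light-digest short fragments × 170 bp / mappable genome size exceeds 1.3. Missing calls do not prove depletion. Do not substitute input libraries, where other bound proteins dominate short promoter fragments.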